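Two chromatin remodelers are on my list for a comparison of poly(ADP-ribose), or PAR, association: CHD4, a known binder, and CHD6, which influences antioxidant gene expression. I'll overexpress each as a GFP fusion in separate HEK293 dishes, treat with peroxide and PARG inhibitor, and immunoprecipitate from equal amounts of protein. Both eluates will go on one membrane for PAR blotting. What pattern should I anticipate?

Equal protein and a shared membrane make this look fair, yet each bait will have been living in the cells that provide its ligand. If one of them lowers production, the two are offered different amounts, and a positive control in another dish can't reveal it.

I expect PAR with CHD4 and little or none with CHD6. It would be tempting to call CHD6 the nonbinder, especially with the control working so nicely. But I'd get that pattern even if they bound equally well.

The reason is that excess CHD6 strongly suppresses the PAR response to peroxide, whereas CHD4 leaves it intact. The inhibitor only protects chains already built. My first blot will be of total PAR from both cultures and GFP-only cells, with 5 µM inhibitor, plus or minus an hour of 1 mM peroxide.

Assuming that it confirms the drop, I'll offer both proteins the same polymer. I'll load streptavidin-agarose with 50 µL of 10 µM biotin-PAR, quench, wash, and give each 2 mg extract 5 µL of beads for two hours at 4°C. On a GFP blot, an associating protein should appear with PAR beads and not biotin-only beads, and GFP alone should be absent from both.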